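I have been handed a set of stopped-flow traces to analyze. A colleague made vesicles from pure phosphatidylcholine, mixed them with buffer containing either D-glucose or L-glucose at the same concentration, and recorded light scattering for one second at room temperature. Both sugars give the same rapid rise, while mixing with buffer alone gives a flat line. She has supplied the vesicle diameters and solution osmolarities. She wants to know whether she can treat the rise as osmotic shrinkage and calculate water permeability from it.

These are protein-free vesicles observed for a single second. Water crosses the bilayer on that timescale, while hardly any glucose does.

I would hesitate over matching D- and L-glucose responses in a worm or a cell culture. There, L-glucose can reproduce a glucose response without being metabolized, and I would need equimolar sorbitol alongside it before blaming osmolarity. But that requires something for the sugar to act on. This preparation has no receptors or signaling pathways, and phosphatidylcholine has no free amino group to glycate. One second would be far too short for appreciable glycation anyway. Equal gradients should give equal shrinkage, so I accept the osmotic reading and see no reason to request a sorbitol run.

I will average the repeat traces, subtract the buffer trace and fit the rise to obtain a rate constant. Then I will use the standard shrinkage model, with her vesicle radius and osmolarities, to convert that rate to water permeability. I will report the value for each sugar with its uncertainty and the temperature.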